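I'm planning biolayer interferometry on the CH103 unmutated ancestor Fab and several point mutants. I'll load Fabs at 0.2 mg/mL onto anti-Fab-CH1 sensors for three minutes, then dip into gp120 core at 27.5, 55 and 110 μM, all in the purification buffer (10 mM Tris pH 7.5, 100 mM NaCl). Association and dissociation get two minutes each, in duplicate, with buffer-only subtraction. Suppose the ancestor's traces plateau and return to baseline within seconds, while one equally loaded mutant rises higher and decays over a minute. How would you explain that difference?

Let's put rough rates on the traces. Returning to baseline within seconds means an off-rate around 0.5 to 1 per second, while decaying over a minute means about 0.02 to 0.05. With an illustrative on-rate of 10^4 per molar per second, we get dissociation constants of 50 to 100 μM and 2 to 5 μM. Our concentrations would partly occupy the ancestor and nearly saturate the mutant, explaining its greater height.

Could concentrated protein fool us? We have roughly 1 to 5 mg/mL gp120, and buffer-only subtraction won't remove nonspecific binding or bulk signal. Those could contribute to the ancestor's small, square response, so we'd want an irrelevant Fab reference before quoting its affinity. But they should be similar on equally loaded sensors and wouldn't give only the mutant a slow tail.

Could supply or rebinding distort things? A well holds nanomoles of gp120 against well under a picomole of Fab, so depletion is negligible. At such modest on-rates, shaking should also remove released gp120 much faster than it rebinds.

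We'd conclude that the mutation stabilises the complex, slowing dissociation by roughly tenfold or more and raising occupancy through tighter binding. The ancestor's kinetics may be too fast to fit precisely, so we'd estimate its affinity from the referenced plateaus.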